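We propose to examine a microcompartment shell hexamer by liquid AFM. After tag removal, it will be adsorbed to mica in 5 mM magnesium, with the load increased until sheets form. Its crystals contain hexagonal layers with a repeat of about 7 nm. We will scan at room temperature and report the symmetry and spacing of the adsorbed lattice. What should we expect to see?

You will be binding a compliant layer straight onto a rigid support, which can impose its own flatness. With shell proteins, this is probably why untagged sheets in magnesium can lack the curvature of tagged ones. To be misled, however, you would have to be drawing conclusions about three-dimensional shape. Symmetry and spacing are matters of lattice packing, for which direct adsorption is a sound method, and curved patches can be too poorly resolved to show subunits anyway.

Expect flat sheets, most likely hexagonal with a repeat near the crystal value. Proceed as proposed, and measure the spacing from Fourier transforms of well-ordered areas.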